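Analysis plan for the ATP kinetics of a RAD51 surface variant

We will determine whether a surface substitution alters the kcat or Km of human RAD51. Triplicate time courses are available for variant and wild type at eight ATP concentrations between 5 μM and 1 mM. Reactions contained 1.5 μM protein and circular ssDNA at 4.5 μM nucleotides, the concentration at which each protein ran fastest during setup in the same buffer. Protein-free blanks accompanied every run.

We will use a standard Michaelis–Menten comparison. Such comparisons can mislead when ssDNA is in large excess, because wild-type RAD51 slows beyond its DNA optimum and may then resemble a defective variant. Here the ratio is 4.5/1.5, or three nucleotides per protomer, and both proteins are at their maxima. The existing data can therefore be analyzed as collected.

We will subtract the blanks and take initial velocities from the linear part of each time course. For each replicate series, we will fit v = kcat[E][ATP]/(Km + [ATP]) by nonlinear regression, fixing [E] at 1.5 μM protomers. We will inspect the residuals and confirm that the highest ATP concentrations approach saturation.

We will report kcat, Km and kcat/Km for both proteins, together with variant-to-wild-type ratios and their 95% confidence intervals. A lower kcat will be interpreted as slower turnover. If both parameters agree within narrow intervals, we will conclude that the substitution has little effect on steady-state hydrolysis under these conditions. That conclusion will not extend to strand exchange.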